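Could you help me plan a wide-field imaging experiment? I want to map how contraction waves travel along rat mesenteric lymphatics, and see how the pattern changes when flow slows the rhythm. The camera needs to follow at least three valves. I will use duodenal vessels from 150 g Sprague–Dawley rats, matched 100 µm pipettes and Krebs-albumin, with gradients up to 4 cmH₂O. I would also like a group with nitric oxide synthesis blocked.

Your maps may contain no slowing to analyse, because roughly nine in ten segments this long fail to respond in plain solution. Two-valve segments usually respond, but are too short for your imaging.

Start with a few unsupplemented long vessels, recording two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O. If they slow, carry on without additives. Otherwise, check their endothelium with 1–10 µM acetylcholine, which should reduce frequency by about a third. Then prepare your mapping vessels with 1 mM L-arginine in the tubing, pipettes and lumen. Most will now slow with flow, and you should describe those responses as pharmacologically enhanced.

For the blocked maps, give separate, unsupplemented vessels 100 µM bath L-NAME for 20–30 minutes. Arginine competes with this inhibitor, so supplemented vessels often keep responding. Do not compensate with 1 mM L-NAME, which progressively weakens contractions.

Those blocked maps cannot show that flow acts through nitric oxide, since unsupplemented long vessels barely respond anyway. Settle that question in unsupplemented two-valve segments, tested before and after L-NAME.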